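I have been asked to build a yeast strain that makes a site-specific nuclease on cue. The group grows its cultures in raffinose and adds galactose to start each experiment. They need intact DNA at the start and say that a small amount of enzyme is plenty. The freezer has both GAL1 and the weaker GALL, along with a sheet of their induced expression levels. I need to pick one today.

My instinct says GALL, but that sheet tells me nothing about the off state. In raffinose, GALL actually leaks more than GAL1 despite being roughly 50-fold weaker, probably because truncation splits the Gal4 site pair that Gal80 needs for full repression. I will start with single-copy GAL1 and try a shorter pulse if it makes too much.

To confirm, I will compare stable, single-copy reporters in raffinose itself, subtracting reporter-free cells grown alike. Glucose or a degron would hide the leak. I will also check the finished strain for uninduced cutting.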